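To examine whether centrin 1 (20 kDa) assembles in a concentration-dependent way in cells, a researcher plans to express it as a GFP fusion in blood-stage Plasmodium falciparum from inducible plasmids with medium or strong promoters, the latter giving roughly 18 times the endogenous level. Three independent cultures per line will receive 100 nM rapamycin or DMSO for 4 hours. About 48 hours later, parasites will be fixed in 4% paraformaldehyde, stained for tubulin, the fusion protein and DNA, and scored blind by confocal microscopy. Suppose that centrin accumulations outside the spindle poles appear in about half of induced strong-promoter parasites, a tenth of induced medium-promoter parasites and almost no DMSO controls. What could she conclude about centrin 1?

The most useful comparison is between your two induced lines, since both receive the same rapamycin, fusion protein and fixation. Paraformaldehyde can redistribute proteins, but it would have to create distinct foci preferentially in high expressers to explain the pattern. That is possible but unlikely to be the main cause, and a look at live GFP would settle it.

The tag deserves some thought because GFP can dimerize weakly and favour assembly. However, GFP alone is normally diffuse even when abundant, so it is more likely to shift the threshold than to create the behaviour. Stage could also matter if strong expression delayed development, but a fivefold difference would require a large shift, which your DNA and tubulin staining would reveal.

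You could reasonably conclude that tagged centrin 1 forms accumulations outside the spindle poles in a concentration-dependent way in parasites, with the frequency rising from almost none to about 10% and 50% as expression increases. That fits condensation above a threshold concentration, with variation in expression between cells plausibly explaining why only some respond. Fixed images would not distinguish liquid droplets from aggregates or polymers, nor establish that endogenous centrin assembles at the poles by the same mechanism.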